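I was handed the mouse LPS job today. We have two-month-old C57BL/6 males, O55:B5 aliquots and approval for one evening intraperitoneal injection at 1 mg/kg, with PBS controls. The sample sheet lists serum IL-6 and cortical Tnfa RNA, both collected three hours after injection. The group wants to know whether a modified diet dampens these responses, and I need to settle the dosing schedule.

Do I need a second injection? That matters for fluorescein leak into the brain, where one dose can be too weak at 3 mg/kg yet sometimes lethal at 5 mg/kg. There I would try 2 mg/kg on two successive evenings, an hour after lights-off, piloting it because labs report mixed results.

But my sheet asks only for early cytokine responses, which one modest dose readily induces. Nothing pushes me toward a dangerous dose. I will inject once, collect at three hours and confirm induction against PBS controls.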